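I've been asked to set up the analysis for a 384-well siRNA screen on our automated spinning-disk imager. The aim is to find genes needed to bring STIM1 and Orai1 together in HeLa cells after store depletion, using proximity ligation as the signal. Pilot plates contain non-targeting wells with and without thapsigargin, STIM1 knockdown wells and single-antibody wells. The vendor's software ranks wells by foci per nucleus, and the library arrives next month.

The choice of ranking variable could decide this whole screen. These proteins cluster, and their foci can get larger with no gain in number. If our cells behave that way, the default score would give a true hit and a normal response similar values. Findings vary among laboratories, for reasons nobody has established, so the pilot plates must settle it.

I need unsaturated images and an objective that puts several pixels across the smallest focus. The pipeline should find cells from a separate stain, subtract background and segment foci with one threshold per batch, based on single-antibody wells. I'll disable per-image thresholding, object splitting and roundness filters, and lift the size ceiling.

Each cell will yield count, integrated intensity, total area and mean focus area, which is total area over count. After summarising by well, I'll see which measure best separates stimulated from unstimulated controls on independent plates, and confirm that STIM1 knockdown reduces the signal. I'll lock that score before the library runs, and keep amplification time equal across wells.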